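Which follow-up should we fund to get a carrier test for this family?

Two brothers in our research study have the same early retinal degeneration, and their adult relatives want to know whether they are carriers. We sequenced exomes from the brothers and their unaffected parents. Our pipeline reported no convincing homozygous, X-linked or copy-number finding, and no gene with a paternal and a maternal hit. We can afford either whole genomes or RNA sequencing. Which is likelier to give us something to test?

Before buying either, check whether your pipeline discarded the answer. Requiring a paternal and a maternal hit removes a gene if one parent's allele was miscalled as reference, even when both sons' calls are perfect.

Query the brothers by themselves for genes containing two or more shared rare heterozygous coding or splice-region variants, without restricting to retinal genes. Bring the parents back to phase and prioritize those pairs, keeping any with a variant attributed to nobody.

For those variants, look at the parents' actual reads next to the sons', whatever the quality score says. Weigh depth, alternate allele counts, strand balance and local indels, particularly around homopolymers. A similar pattern in one parent points to inheritance, recurrence in unrelated samples points to an artifact, and low depth leaves the question open. One database homozygote beside a repeat should not disqualify a candidate, since that call can be wrong too.

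A carrier test needs both alleles and their parental origins, so confirm these by Sanger sequencing and have a clinical laboratory assess pathogenicity. If a candidate may alter splicing, spend the money on RNA. If nothing survives, genomes are reasonable.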